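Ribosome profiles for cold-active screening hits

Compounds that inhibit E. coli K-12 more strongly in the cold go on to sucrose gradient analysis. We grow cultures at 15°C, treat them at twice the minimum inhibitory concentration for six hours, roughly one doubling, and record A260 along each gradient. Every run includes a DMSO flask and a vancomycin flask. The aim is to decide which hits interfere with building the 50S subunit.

1. Allow for a peak near 40S with vancomycin, besides 30S, 50S and 70S. Despite its cell-wall target, it can produce one under these conditions, possibly through lysis. Evidence is limited, so inspect this control every time.
2. Never score hits on position alone, because real 50S precursors also sediment there.
3. Add [14C]-uridine with each drug and harvest additionally at five minutes and one hour, because late-only peaks may be damage.
4. Look for assembly factors by mass spectrometry, because missing ribosomal proteins could mean degradation.
5. Wash and chase with unlabeled uridine, because productive precursors become mature ribosomes.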